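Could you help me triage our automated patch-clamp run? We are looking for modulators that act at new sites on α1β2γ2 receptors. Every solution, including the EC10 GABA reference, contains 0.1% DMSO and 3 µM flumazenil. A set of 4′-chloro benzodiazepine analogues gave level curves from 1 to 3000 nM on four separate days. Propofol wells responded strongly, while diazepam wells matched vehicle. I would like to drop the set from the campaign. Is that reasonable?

Yes, it is. With this chemical class, my concern would be that enhancement through the classical benzodiazepine site was cancelling inhibition somewhere else. That can happen when the site is free, and blocking it brings the inhibition into view. Your solutions already contain flumazenil throughout, and the diazepam wells show that the block works. Such inhibition would therefore have pulled your currents below the reference.

I would follow your normal triage.

1. Apply your usual seal and current-stability filters.
2. Express each response as a fraction of that well's reference current, and correct it using vehicle wells recorded at the same time.
3. Combine the four daily means and calculate confidence intervals at every concentration.
4. Drop the compounds whose values remain near 1 without a concentration trend.

Enter them as having no detectable modulation up to 3000 nM, and include the buffer composition in the record. The run does not tell you what they do at the classical site, but your campaign does not need that answer.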